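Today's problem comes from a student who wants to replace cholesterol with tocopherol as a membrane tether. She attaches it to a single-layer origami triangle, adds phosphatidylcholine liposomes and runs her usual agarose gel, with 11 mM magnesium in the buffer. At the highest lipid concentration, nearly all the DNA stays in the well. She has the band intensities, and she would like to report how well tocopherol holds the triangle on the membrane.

Ask yourselves what a triangle without tocopherol would do. It might stay in the well too, because magnesium links DNA to lipid headgroups. Could she just add salt to the tube? She cannot rely on that, since the sodium drifts away after loading while the tank supplies fresh magnesium.

So she takes magnesium out of everything. She washes the triangles five times on a 100 kDa filter with 50 mM HEPES, 500 mM NaCl, pH 7.6, and makes her liposomes in that buffer. This much sodium can keep origami folded, which she verifies by microscopy. She incubates a fixed amount with 0 to 500 µM lipid for about an hour. Then she casts and runs 1.5% agarose in magnesium-free 0.5× TAE, at 65 V for 90 minutes in ice water.

Her bound fraction is one minus the ratio of free-band intensities with and without lipid. Experience differs between laboratories, so she believes it only if bare triangles remain unshifted at 500 µM while the tethered band stays defined and shifts progressively.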